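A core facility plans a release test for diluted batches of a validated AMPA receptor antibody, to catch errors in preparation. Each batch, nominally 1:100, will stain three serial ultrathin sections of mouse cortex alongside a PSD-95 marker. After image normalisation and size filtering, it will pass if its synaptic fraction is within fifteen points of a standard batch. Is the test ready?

The test divides by a quantity that the fault itself would alter. An internal reference that shares in a disturbance can magnify it or cancel it, depending on which way the reference moves. Ultraviolet light on one face of a mouse ear, for instance, lowers deep pigment on the opposite face, so comparing the two overstates the gain.

Here the reference is the count of all receptor puncta, and it cancels the disturbance. A weak batch loses synaptic and nonsynaptic puncta in similar proportions. Even one made up at 1:1000 would probably pass, and its users would undercount synapses.

The facility should rewrite the criterion. Synaptic fraction remains roughly constant from 1:25 to 1:3125, whereas detected synapse density falls about two- to eightfold. Stain neighbouring sections with the new and standard batches, apply the same cutoff, and divide detected synapses by imaged volume. Release only batches whose density matches the standard within its repeat-to-repeat variation, and reserve the fraction chiefly for judging replacement antibodies.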